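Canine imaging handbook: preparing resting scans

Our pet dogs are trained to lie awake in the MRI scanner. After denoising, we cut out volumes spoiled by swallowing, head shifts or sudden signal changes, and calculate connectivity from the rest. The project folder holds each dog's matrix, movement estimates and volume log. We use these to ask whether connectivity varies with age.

Check connectivity against lost volumes as well as average movement.

1. Record each dog's mean displacement over kept volumes, number removed and proportion kept, because heavily trimmed scans can look deceptively still.
2. Correlate each measure with every connection across dogs, within scanner, to expose lingering dependence.
3. Compare these correlations with those from shuffled measures, which represent chance. Seek over 95% density overlap for each, a convention borrowed from human imaging.
4. If any fails, revisit denoising or exclusions and retest before analysing age, since data loss could mimic ageing.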